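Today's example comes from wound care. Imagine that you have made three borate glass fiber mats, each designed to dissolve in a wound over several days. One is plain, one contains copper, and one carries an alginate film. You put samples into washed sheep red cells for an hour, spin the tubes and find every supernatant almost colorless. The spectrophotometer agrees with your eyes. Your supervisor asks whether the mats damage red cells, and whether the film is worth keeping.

Think about how much of each mat's life you have watched. It dissolves for days, and you stopped after an hour. As a reactive material goes on altering its surroundings, lysis can climb from almost nothing to tens of percent, and by very different amounts for different formulations. All you can tell your supervisor so far is that you detected none at one hour.

So build the experiment twice, once to stop at one hour and once at twenty-four. That second reading is the thing to remember. Use triplicates, ideally from several sheep, and add three-hour and eight-hour sets if you want the onset. Fix the mass, volume and buffer. You might begin with 90 milligrams in 0.9 milliliters of one percent cells in sterile phosphate-buffered saline, and expect to adjust it.

Each set gets its own companions: cells in saline, cells lysed in water, and mats with no cells. Why? Red cells deteriorate overnight and fibers crumble, so yesterday's controls cannot describe today's background.

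Incubate at 37 degrees Celsius, pellet the cells, and centrifuge the liquid once more. Read at 541 nanometers, take away the reading at 700, and take away the matching blank. Now divide sample minus saline by water minus saline, all from one set, and multiply by a hundred. Report both percentages, and let the later one decide about the film.

Then challenge your answer. Did the saline tube turn pink? Get fresher cells. Did everything burst? Use less material or an intermediate time. Measure the pH, and leave mats in dilute lysate for a day, because one that removes hemoglobin will masquerade as protective.

Finally, be modest. Below two percent conventionally passes and above five fails, but those lines were drawn for brief tests. The evidence for delayed lysis is scant and comes from a bone ceramic, so your two readings must settle it for glass. And a closed tube, with no plasma or fluid turnover, probably treats cells worse than a wound would.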